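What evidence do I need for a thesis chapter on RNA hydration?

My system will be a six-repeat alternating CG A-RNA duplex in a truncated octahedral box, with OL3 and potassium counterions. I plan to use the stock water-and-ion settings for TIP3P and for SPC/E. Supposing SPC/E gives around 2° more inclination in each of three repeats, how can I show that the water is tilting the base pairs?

Most people would first extend the runs and plot hydration shells. Neither step isolates water, because the stock settings also switch the potassium parameters. For your duplex, those parameters produce much of the inclination gap, although water contributes too.

Spend the computer time on two additional systems instead. Put the TIP3P potassium in SPC/E water, and put the SPC/E potassium in TIP3P water. Match box size and ion numbers across all four systems. A microsecond for each run is reasonable, and you should ignore the last two base pairs at both ends when averaging.

Now measure how much inclination rises on going from TIP3P's ions to SPC/E's ions, once in each water. The mean of those two changes is your ion effect. Your original gap minus that mean is your water effect.

Let those results set the chapter's claim. If the tilt moves with the potassium parameters, attribute it to ions, and if it remains with the solvent, attribute it to water. If it moves only partway, or the swaps conflict beyond your repeat scatter, present both as contributors.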